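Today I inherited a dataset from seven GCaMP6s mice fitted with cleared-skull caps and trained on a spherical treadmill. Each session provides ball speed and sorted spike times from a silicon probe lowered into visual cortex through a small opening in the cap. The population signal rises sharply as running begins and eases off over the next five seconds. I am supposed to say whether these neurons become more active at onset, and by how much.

Blood can distort a neural signal when that signal travels as light, because hemoglobin absorbs it. If this were widefield fluorescence through those caps, a sharp rise and slow fall could appear without any calcium sensor. I would then want matched GFP mice, whatever the 405 nm channel showed.

But these measurements are spike times from an electrode. The indicator and the transparency of the skull play no part in producing them, so changing light absorption cannot create this curve. A GFP cohort or a glass window would add nothing here.

I will do the ordinary analysis. After the routine checks on unit isolation, drift and movement noise, I will select onsets preceded by several seconds of rest, count spikes in 50 ms bins, and divide by bin width and number of onsets. For each unit, I will subtract its resting rate from its rate in the first second. I will summarize by animal and give a confidence interval across the seven mice. If the increase holds, I will report it as increased firing.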